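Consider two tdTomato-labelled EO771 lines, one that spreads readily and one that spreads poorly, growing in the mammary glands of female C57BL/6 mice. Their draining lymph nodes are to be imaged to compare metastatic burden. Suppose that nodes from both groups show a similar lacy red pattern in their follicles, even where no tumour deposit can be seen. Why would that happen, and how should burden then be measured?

Start from what the microscope detects, which is a protein, wherever that protein has ended up. In this model, tdTomato from the tumour accumulates on follicular dendritic cell (FDC) networks in the B-cell follicles, giving the lacy pattern. Subcapsular sinus macrophages contain it too. The FDCs probably hold it in complexes with antibody, though they might capture debris without antibody. The scoring does not depend on which is true.

Above background, the signal is therefore a sum:

Total signal = tumour cell signal + FDC signal + macrophage signal.

The FDC term is large, and it is similar whether tumours spread readily or poorly. Adding it to both groups inflates each estimate and pulls their ratio towards one. Requiring CD45 negativity cannot be trusted to remove it, since FDCs are stromal cells that lack CD45. The first term must be picked out by location, markers and cell shape, which leads to these steps. They follow from the reasoning but have not been benchmarked against total fluorescence or flow cytometry.

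1. Collect nodes at matched primary tumour sizes, so that size does not confound spread, and record the time since implantation.
2. Fix each node and cryosection at least three levels, since small deposits can lie between them.
3. Stain with CD21/35 to identify FDCs, IgD to outline follicles and DAPI to show nuclei.
4. Remove the second term by excluding net-like reporter signal that follows the FDC networks.
5. Remove the third by excluding signal inside macrophages, using a macrophage marker where their identity is unclear.
6. Count the intact, nucleated, reporter-filled cells that lack CD21/35. Look in the subcapsular sinus and follow any extension into deeper tissue.

Use that count, taken with the same sampling in every mouse, to compare the two lines.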